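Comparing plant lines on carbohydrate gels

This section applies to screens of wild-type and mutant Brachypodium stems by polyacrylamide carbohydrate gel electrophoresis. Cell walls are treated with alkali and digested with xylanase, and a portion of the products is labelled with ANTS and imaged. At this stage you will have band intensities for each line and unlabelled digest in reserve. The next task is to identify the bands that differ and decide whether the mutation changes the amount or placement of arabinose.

Whether a band responds to a debranching enzyme depends partly on the xyloses flanking each branch. GH62 can fail to remove a single arabinose when an adjacent xylose bears arabinose or glucuronic acid, even in a long, heavily dosed reaction, while GH51 still succeeds. With GH62 alone, a mutant with more tightly grouped branches could appear to have less arabinose.

1. Write down the linkage, any capping sugar and the occupancy of both neighbouring xyloses for every proposed branch. Predict a GH62 shift for isolated, uncapped arabinose. For crowded arabinose, predict no shift and little free sugar unless your enzyme is known to tolerate it.
2. Check those predictions on characterised fragments with isolated and adjacent branches. The evidence is qualitative and laboratories disagree, so your enzymes may behave differently.
3. Digest each line's reserve with GH62 and GH51 in separate tubes, then label the products. This comparison matters most, because mixing the enzymes would conceal the difference between them. Include an isolated-arabinose control to expose inactive enzyme.
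4. Load a lane without debranching enzyme beside each pair, and add a linear ladder. Branched fragments do not run according to their number of sugars, and capillary mobilities do not transfer to gels.
5. Interpret the lanes together. A band that moves in both digests probably has isolated arabinose. One that moves only with GH51 probably has crowded arabinose. Include both classes when comparing lines.
6. Follow up bands that resist both enzymes, since their arabinose may be either missing or capped. Use a GH3 xylosidase known to remove a xylose cap, bearing in mind that nearby branches might obstruct it as well.
7. Verify that fully debranched products align with the expected linear standards. Acidic fragments also need a glucuronidase, and adjacent arabinose can block GH115, so use GH51 first.
8. Determine positions and linkages by tandem mass spectrometry or NMR, because a stationary band establishes neither. Do not assume these readings extend to intact polymers, doubly substituted xyloses, or acetylated or feruloylated samples.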